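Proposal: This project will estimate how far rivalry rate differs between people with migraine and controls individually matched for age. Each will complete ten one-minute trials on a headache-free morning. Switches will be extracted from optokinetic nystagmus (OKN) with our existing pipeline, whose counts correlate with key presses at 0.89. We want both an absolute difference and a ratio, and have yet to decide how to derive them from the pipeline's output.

Review: Age is the obvious confound, since rivalry slows over adulthood, but the matching deals with it.

Less obvious is that the proposal asks for magnitudes from an instrument vouched for only by covariation. Imagine an event recorder that fires spuriously every so often and also skips one real event in four. With little to record, it gains more than it loses, and with plenty it loses more than it gains. Its correlation with the truth can remain excellent.

If the migraine group is the slower, it would benefit more from that trade than the controls. Both requested figures would probably come out too small, and a useful marker might be dismissed.

OKN counts do tend to be excessive in slow switchers and deficient in fast ones. The evidence is slim, and the recorder I describe is only a probable account, so write a calibration into the methods. Collect reported rivalry and replay with physical reversals across the range of rates in each group. Regress OKN rate M on the reference to obtain slope h and intercept f. Cross-check by pairing events within about 1.5 seconds around the typical lag, allowing for chance matches, and test whether closely spaced switches are really missed more often.

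Then compare h, f, blinks and tracking loss across groups. If they match, use (M2 − M1)/h for the difference and (M2 − f)/(M1 − f) for the ratio. Otherwise, apply (M − f)/h group by group. Bootstrap observers through the whole procedure, and give raw and corrected results.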